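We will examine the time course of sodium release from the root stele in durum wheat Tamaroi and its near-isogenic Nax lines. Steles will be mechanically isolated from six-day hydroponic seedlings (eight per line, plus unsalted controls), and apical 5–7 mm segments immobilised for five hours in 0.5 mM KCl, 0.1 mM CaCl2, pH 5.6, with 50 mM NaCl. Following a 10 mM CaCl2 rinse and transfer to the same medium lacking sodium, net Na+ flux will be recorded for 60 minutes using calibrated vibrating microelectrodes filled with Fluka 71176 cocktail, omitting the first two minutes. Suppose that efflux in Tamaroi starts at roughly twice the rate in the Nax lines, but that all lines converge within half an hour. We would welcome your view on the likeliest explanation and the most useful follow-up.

The obvious reading is that Tamaroi steles initially export sodium faster, consistent with greater SOS1-like Na+/H+ exchange, and that the rates converge as the readily exportable pool runs down.

Imperfect electrode selectivity could undo this if departing potassium were read as sodium. However, this cocktail favours Na+ over K+, so potassium loss would have to be very large and differ between near-isogenic lines. Salt-induced potassium leakage is generally strongest at the onset of exposure, whereas you record five hours later, after salt removal. The cocktail also responds to Ca2+, which limits confidence in absolute fluxes, but all lines share the rinse and should have similar cell walls. That background would tend to blur a twofold difference, and your unsalted controls will show its size.

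A real difference in sodium release is therefore the likeliest explanation. The most useful follow-up is to repeat the recording with amiloride, alongside measurements of stelar SOS1 expression and starting sodium content. An amiloride-sensitive excess in Tamaroi at comparable loading would support reduced exchanger activity in the Nax lines.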